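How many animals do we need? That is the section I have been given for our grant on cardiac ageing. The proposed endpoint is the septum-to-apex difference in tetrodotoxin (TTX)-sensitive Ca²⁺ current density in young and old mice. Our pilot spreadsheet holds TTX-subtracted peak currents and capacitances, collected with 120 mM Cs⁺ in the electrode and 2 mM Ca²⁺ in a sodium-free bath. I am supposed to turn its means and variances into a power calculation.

A power calculation needs pilot values for the intended endpoint, and these measure something else. Na⁺ channels let a little Cs⁺ through, and with so much inside, its efflux can exceed Ca²⁺ influx. Since TTX removes both, each spreadsheet entry is a net current. Apical influx may be wholly concealed, so neither the regional gap nor its variance is trustworthy. More animals would not remove that bias, and neither would switching to K⁺.

I need a new pilot built around internal N-methyl-D-glucamine (NMDG⁺), which the channels do not conduct.

First comes the electrode solution of 4 mM Mg-ATP, 5 mM EGTA and 150 mM NMDG. It needs roughly equimolar HCl to reach pH 7.3, with Tris base for any overshoot. All ingredients must be free of Na⁺, K⁺ and Cs⁺.

Next I will mix the bath from 2 mM CaCl₂, 1 mM MgCl₂, 150 mM NMDG, 10 mM glucose and 10 mM HEPES, using HCl to reach pH 7.4. I will measure both osmolalities, keep the internal slightly lower, and use this pair for every age and region.

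The recordings will start from −100 mV, with steps every 5 mV between −90 and −25 mV, where L-type overlap is limited. Subtracting a second run in 10 µM TTX or more, then dividing by capacitance, gives each cell's density curve.

I will vet those curves individually. Negative reversal or outward current points to leftover permeant ions or an unstable recording, calling for longer dialysis and a drift check. Holding at −50 mV should abolish the inward signal, whereas 100 µM Ni²⁺ and 1 µM verapamil should spare it.

Only after comparing the full curves will I estimate variability between mice and calculate numbers. The grant should say that the approach has slender support, from mouse cells at room temperature, and that our pilot will check it in old hearts.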